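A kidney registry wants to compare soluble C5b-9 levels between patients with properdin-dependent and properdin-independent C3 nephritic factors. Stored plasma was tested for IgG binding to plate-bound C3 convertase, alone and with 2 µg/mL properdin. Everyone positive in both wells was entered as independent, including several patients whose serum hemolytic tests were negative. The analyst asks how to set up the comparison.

Several "independent" patients have no activity in serum, where properdin is present. Their ELISA signal equals starting signal times the fraction remaining, approximately 1/(1 + properdin/IC50), where IC50 is the concentration that halves binding. Even a halved signal can clear the cutoff, so this group may contain properdin-inhibited antibodies.

Regroup before comparing C5b-9. Measure convertase stabilization in serum with properdin active and blocked. Activity in both means independent, only when active means dependent, and only when blocked means inhibited. Support the assignments by titrating properdin in the ELISA, and analyze inhibited cases separately.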